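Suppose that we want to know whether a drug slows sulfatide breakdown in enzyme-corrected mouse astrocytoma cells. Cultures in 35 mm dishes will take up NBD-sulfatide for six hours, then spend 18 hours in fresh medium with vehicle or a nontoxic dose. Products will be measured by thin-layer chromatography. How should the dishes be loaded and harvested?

The drug cannot alter loading, since it is added afterwards. Harvesting, however, means choosing what to keep, and keeping only attached material undercounts anything that comes away. Rinsing seedling roots, for example, strips off thick bacterial biofilms and hides the advantage of strong colonizers.

Here the material that comes away is the fluorescent product, which cells largely export. Cell extracts would understate turnover in the active controls, leaving little signal for an inhibitor to reduce.

Therefore harvest the chase medium, concentrate its lipids on C18, and run them beside NBD-galactosylceramide and fatty acid standards. For a strong starting signal, deliver the negatively charged sulfatide with a DNA transfection reagent: mix 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD per dish. In the deficient parent line, this gives three to four times the uptake obtained with albumin.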